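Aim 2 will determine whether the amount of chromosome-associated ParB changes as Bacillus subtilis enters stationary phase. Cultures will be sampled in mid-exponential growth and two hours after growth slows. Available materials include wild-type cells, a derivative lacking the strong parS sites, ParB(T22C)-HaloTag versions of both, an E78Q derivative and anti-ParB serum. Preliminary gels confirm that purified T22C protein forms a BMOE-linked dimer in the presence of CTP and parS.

The natural first choice would be to compare cellular T22C dimer fractions between time points. We will not use this endpoint, because it stays near background even when ParB is well loaded, apparently because much of the bound protein has an open gate. E78Q would restore the band, but it closes largely without parS and alters occupancy, so it is also excluded.

The primary endpoint will be anti-ParB ChIP-qPCR recovery from untagged, hydrolysis-proficient cells. Percent recovery equals 100 × f × 2^(input Ct − IP Ct), where f is the input volume divided by the lysate volume immunoprecipitated and amplification is assumed to double the product each cycle. We will assay every parS site, its flanks and a distant locus, subtracting values from the parS-deficient strain at the same growth stage.

Totals will come from spike-in-normalized, background-subtracted ChIP-seq signal integrated over each complete enriched region. Windows will follow the observed profiles so that altered spreading is not mistaken for altered amount. We will report relative occupancy and check its direction against the fraction of labelled ParB in foci.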